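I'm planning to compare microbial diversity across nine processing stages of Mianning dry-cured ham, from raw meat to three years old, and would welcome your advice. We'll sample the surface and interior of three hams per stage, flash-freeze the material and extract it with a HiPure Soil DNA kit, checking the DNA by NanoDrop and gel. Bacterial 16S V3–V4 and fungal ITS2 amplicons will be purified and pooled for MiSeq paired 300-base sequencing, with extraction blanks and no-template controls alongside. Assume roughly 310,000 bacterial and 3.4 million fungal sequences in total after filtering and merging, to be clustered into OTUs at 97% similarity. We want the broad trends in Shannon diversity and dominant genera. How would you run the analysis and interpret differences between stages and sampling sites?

The bacterial read total stands out because it is about a tenth of the fungal one. Nine stages, two sites and three hams give 54 samples, averaging roughly 5,700 bacterial and 63,000 fungal reads each. Is the bacterial depth enough? At 5,700 reads, a genus at 1% abundance contributes about 57, and one at 0.1% about six. You will miss some very rare taxa, but they contribute little to Shannon diversity and do not affect which genera dominate. The depth is adequate for your aims.

Process the two markers separately. Remove chimeras, cluster at 97%, and assign taxonomy with SILVA for bacteria and UNITE for fungi. Discard mitochondrial, chloroplast and other non-target sequences, and use the blanks to identify contaminants. Then rarefy each dataset to a common depth where the Shannon curves have levelled off, probably a few thousand reads for bacteria and tens of thousands for fungi.

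Plot Shannon diversity by stage and site, showing the individual hams. Fit a mixed model with stage, site and their interaction, including ham as a random effect because surface and interior samples are paired. For composition, plot genus-level relative abundances and use Bray–Curtis ordination with PERMANOVA, permuting whole hams for stage and within hams for site. With three hams per stage, emphasise effect sizes and sustained trends over individual pairwise tests.

A fall in Shannon diversity alongside the rise of a few genera would indicate increasing dominance, consistent with selection by salting and drying. Staphylococcus, Aspergillus, Penicillium and Debaryomyces are plausible candidates. A stage-by-site interaction would mean that the surface and interior follow different trajectories, as their oxygen, moisture and exposure would suggest. Describe these as shifts in relative abundance, and identify the stages at which the dominant genera change.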